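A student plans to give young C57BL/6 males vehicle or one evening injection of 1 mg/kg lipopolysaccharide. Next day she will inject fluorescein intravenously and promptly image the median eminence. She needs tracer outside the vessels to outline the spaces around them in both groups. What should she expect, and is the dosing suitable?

Model answer: This resembles experiments that rely on one toxic stimulus to open a barrier, where an effective dose may also be lethal. In cortex, a single 3 mg/kg injection can admit little fluorescein and 5 mg/kg can kill, so 2 mg/kg on two consecutive evenings is worth trying there, with a pilot because findings vary among laboratories.

That difficulty requires a tight barrier that has to be opened. The median eminence has fenestrated capillaries, which let fluorescein out even in healthy mice. She should expect tracer outside the vessels in both groups, and can keep her single injection as planned.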